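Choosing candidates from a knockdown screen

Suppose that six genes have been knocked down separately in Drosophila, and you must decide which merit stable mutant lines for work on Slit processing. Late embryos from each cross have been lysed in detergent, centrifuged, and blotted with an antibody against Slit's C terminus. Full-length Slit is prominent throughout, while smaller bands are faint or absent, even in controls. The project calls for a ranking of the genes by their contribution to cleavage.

Most people would first rank the lanes by fragment / (fragment + full-length). That ratio estimates the steady-state cleaved fraction only if both forms are recovered and detected comparably. A fragment left in the discarded pellet could send you after the wrong gene.

Results differ between laboratories for unknown reasons. The C-terminal fragment may be clear near 80 kDa without collagenase, or rarely visible until collagenase reveals it near 40 kDa. Evidence for matrix retention is only qualitative, so test your own controls before ranking anything.

1. Inspect both sizes and probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage even without its partner. A genuine 80 kDa fragment should nearly vanish in amontillado protease mutants. Record the buffer and clearing conditions.
2. Dissociate about 75 embryos in 500 µL of M3 medium with about six strokes of a loose Dounce pestle, without twisting. Calibrate by blotting the medium, aiming to release Slit without tubulin.
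3. Spin at 4,000 × g for five minutes and save the medium for blotting. Any concentrator should have a cutoff well below 40 kDa.
4. Wash the cells in PBS, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase. Incubate for 20 minutes at room temperature alongside a matched sample without enzyme.
5. Spin at 4,000 × g for seven minutes, then blot the supernatants and lysed pellets.
6. Extract the ordinary lysate's insoluble pellet in hot SDS and blot it. Also check that collagenase does not create the fragment from soluble full-length Slit.

A band seen only after digestion is consistent with retention, although it neither measures the retained fraction nor excludes degradation. Rank the genes once comparable recovery and detection are supported across genotypes. Until then, report only that the fragment was faint or undetected under your extraction conditions.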